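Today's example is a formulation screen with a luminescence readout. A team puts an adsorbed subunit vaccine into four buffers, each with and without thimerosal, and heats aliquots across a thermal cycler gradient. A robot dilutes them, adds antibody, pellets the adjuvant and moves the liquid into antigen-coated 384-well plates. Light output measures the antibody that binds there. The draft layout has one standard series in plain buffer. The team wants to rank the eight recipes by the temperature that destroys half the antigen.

Give each of the eight recipes its own unheated dilution series, complete with its preservative. Keep that material at 4 °C and assay it alongside its heated partners. Fit a four-parameter logistic to it, carry its plateaus and slope over to those partners alone, and let their midpoints move. Survival in percent is 100 times the unheated midpoint concentration over the heated one. Then interpolate the temperature at 50%.

Why spend so many wells? The robot transfers thimerosal along with the free antibody. It can pull down the curve's ceiling and alter its steepness, seemingly by impairing the coated antigen or the antibody, and switching to a luminometer does nothing to protect either. In this assay, less light means more antigen. A single plain standard could thus make a damaged vaccine look healthy and scramble your ranking.

The size of that error is not established, so first fit the unheated curves freely and compare them. Recipes whose curves coincide can share a standard. Thimerosal can also truly destabilize antigen, by several degrees, and your matched controls will still reveal that. Rank within one run, because these temperatures can drift a few degrees between days.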